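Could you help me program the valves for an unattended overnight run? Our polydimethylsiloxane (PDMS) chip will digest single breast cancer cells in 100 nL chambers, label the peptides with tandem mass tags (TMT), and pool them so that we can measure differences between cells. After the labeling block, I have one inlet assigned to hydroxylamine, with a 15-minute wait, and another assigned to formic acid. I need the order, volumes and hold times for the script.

Load the quench inlet with 200 mM Tris in place of hydroxylamine, and lengthen its wait to 60 minutes. Your present sequence would bring hydroxylamine and formic acid together in PDMS, where they cause bubbling and channel darkening. Bubbles can move samples and obstruct channels, so the valves could fire on schedule without delivering the peptides to the pool. Tris takes up unreacted TMT through its primary amine and prevents both the bubbling and the darkening.

Build the run in this order.

1. Start with chambers coated in dodecyl maltoside, and run your capture, lysis and digestion blocks.
2. Deliver the tags so that labeling proceeds in 10% acetonitrile and 100 mM triethylammonium bicarbonate (TEAB). Close the chambers for 60 minutes.
3. Meter 20 nL from the Tris inlet into every chamber. The 200 mM value is what belongs in the reservoir, before dilution on the chip.
4. Keep the chambers isolated for another 60 minutes, with the acid valve shut.
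5. Meter in 10% formic acid to give 5%, which means matching the volume of liquid already present.
6. Set the heater to 40 °C and hold for 55 minutes.
7. Open the pooling path and collect.

Don't trim step 4 to shorten the run. Your 15-minute setting comes from hydroxylamine in tubes, whereas mixing on a chip can be sluggish and the minimum time for a complete Tris quench isn't established. The volumes and times above are working settings for chambers of your size.

You don't need to reassign the buffer inlet. Although acid releases carbon dioxide from bicarbonate, changing the quencher removes the problem with TEAB and 5% formic acid still in use. Put the Tris reservoir and the longer timer into the script before you schedule the first night.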